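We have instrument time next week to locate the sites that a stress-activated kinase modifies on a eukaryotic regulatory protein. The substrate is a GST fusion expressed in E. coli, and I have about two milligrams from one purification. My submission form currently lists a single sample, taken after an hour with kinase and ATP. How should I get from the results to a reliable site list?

The usual approach is to map the reacted sample and credit every phosphosite to the added enzyme, but that assumes the substrate started bare. Even a protein with no kinase domain can leave E. coli carrying phosphoserine, phosphothreonine and phosphotyrosine. There is too little evidence to say how often, so test yours.

The essential change is to submit an untreated aliquot of that same purification alongside the reaction. Search both for phosphorylation on all three residues, and keep only sites that appear or increase. Treat uncovered regions as unknown.

Before then, blot the untreated stock with phospho-antibodies and inspect every band. Phosphatase pretreatment cannot replace this baseline, because bacterial phosphate can survive it. If you try it, measure what remains and remove or inhibit the enzyme before the kinase reaction.

Finally, mutate the candidate sites and look for reduced labelling with gamma-labelled radioactive ATP, which shows only fresh incorporation. Run no-substrate, no-kinase and inactive-kinase controls, plus GST alone to check the tag.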